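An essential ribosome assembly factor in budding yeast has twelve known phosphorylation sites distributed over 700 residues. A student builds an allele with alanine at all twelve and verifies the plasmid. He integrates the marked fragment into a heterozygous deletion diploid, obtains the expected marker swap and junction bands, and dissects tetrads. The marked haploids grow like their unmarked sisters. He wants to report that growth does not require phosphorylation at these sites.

Healthy marked spores can arise because the complete allele works, or because recombination or repair using the diploid's wild-type copy erased substitutions during integration.

Question 1. Why can his checks not distinguish these explanations?

They establish the input sequence and the marker's location, and a partly reverted allele passes both. Even four viable spores with 2:2 segregation fit either explanation. The frequency of such losses is unknown, so he cannot assume them negligible.

Question 2. What must he do before reporting?

He must amplify and sequence the whole gene from haploids of several independent transformants, checking all twelve sites, especially those near fragment ends or far from the marker. Mixed peaks suggest an additional wild-type copy. His claim can cover only confirmed substitutions.

Question 3. What if one site repeatedly reads as wild type?

That site is untested, and it has not been shown to matter. He should introduce the complete allele with its native promoter on a centromeric plasmid, sporulate, recover haploids with both deletion and plasmid, and resequence. Because copy number varies, he should compare against wild type on the same vector.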